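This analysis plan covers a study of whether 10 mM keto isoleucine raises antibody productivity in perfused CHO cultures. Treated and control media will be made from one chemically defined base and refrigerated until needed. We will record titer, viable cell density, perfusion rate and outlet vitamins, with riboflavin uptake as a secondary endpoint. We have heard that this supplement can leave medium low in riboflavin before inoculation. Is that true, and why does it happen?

Yes, at this dose roughly two-thirds of the riboflavin LC-MS signal can disappear from cold CHO medium with no cells present, most likely because the keto acid hastens the vitamin's chemical decay. That fraction is too approximate to use as a correction.

We will therefore assay both finished media by standard addition at the time of use. Steady-state uptake will equal perfusion rate times the inlet-minus-outlet concentration, divided by viable cell density, with cell-free loss under culture conditions deducted. Since a borrowed control value would turn any starting deficit into apparent consumption, each arm will be analyzed against its own inlet.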